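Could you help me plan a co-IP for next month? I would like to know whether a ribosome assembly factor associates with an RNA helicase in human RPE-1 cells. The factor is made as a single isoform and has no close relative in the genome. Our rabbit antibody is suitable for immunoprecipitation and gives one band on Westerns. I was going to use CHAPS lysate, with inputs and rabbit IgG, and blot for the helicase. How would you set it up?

Match the antibody and IgG pulldowns carefully, because your conclusion will rest on that comparison. Split one lysate between them, and keep the beads, antibody mass and washes identical.

I would ask for more if you were assigning the helicase to one of two splice forms. An antibody that looks specific on a Western can capture the related form in a pulldown, as one PKM2 antibody does in HeLa lysate, and IgG overlooks it. Such a claim needs a blot for the relative and a pulldown from bait-knockout cells. Your factor has one isoform and no close relative, so there is no such protein to capture, and the usual controls are reasonable.

Begin with 1 mg of lysate in 1 mL per tube and beads carrying 0.6 µg of antibody or rabbit IgG. Rotate overnight at 4 °C, wash, and elute. Run the eluates beside 10 µg inputs and probe for both factor and helicase. Repeat with fresh lysates, and report consistent helicase enrichment over IgG as co-immunoprecipitation with your factor.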